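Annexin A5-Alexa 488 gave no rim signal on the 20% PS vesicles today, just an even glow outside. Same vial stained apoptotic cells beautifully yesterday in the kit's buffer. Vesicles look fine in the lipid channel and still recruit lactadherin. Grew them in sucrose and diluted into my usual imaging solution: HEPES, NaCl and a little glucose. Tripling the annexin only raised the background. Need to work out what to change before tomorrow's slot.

Your imaging solution has no calcium, which annexin A5 needs to bind PS. The kit buffer supplies it, typically at 2.5 mM, while lactadherin binds without it. That explains why the cells stained, the vesicles check out and extra annexin only added background.

For tomorrow, add CaCl2 to 2.5 mM final in the chamber, allowing for the sucrose that comes in with the vesicles, and match the osmolarity to the growth solution. Go back to the original annexin concentration and give it 10 to 15 minutes. Calcium needs to be in any washes too.

The quickest check is the same vesicles with and without calcium, today if there's a free microscope. Rims should appear only with calcium and vanish with 5 mM EDTA. Calcium can make PS vesicles clump or burst on bare glass, so block the chamber with BSA, add the vesicles last and drop to 1 mM if they suffer.

If the rims are still faint, try 5 mM calcium, or less annexin if the glow is hiding them. As a fallback, bring the kit's binding buffer at 1x, adjusted to match the sucrose osmolarity.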